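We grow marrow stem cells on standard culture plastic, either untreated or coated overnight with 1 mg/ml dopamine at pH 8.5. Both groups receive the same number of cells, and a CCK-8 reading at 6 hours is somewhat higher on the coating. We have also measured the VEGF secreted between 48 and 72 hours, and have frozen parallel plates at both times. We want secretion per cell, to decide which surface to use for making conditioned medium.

Secreted amount equals rate per cell × average cell number × time, so everything rests on the denominator. Cell number follows N = N₀ exp(kt). Contact with polydopamine alone can raise attachment, N₀, while lowering growth rate, k. Activity per cell stays similar, so CCK-8 starts above control and falls below over 24–72 hours. Normalizing to seeding or the 6-hour reading would then understate secretion on the coating. Instead, obtain counts from the frozen plates' DNA and divide VEGF by 24 hours × (N₇₂ − N₄₈)/ln(N₇₂/N₄₈). Results differ among labs, so let those counts confirm the deficit.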